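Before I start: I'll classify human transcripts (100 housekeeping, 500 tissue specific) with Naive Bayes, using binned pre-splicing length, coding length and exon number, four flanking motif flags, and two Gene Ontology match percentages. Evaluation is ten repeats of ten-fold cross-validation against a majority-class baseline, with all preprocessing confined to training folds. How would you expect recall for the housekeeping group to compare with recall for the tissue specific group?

Let's start with what each fold sees: 90 housekeeping and 450 tissue specific transcripts. The prior odds are five to one, so we only call something housekeeping when its features favour that class more than fivefold, or about 1.6 natural log units. The majority baseline gets 83% accuracy, with recalls of zero and 100%.

Now we set the evidence against that hurdle. Lengths and exon counts overlap considerably between the classes, so each might give a rough likelihood ratio of 1.5 to 3, and motif flags probably give similar or less. Gene Ontology matches could be much stronger. With about five bins, we average 18 housekeeping examples per bin, so sparse counts should be manageable with smoothing.

What about the three size features counting the same evidence repeatedly? A true twofold ratio counted three times becomes eightfold, which clears our hurdle, so some compact tissue specific transcripts will be miscalled. To size this up, let's picture two equally spread score distributions two standard deviations apart. With our prior, recalls are roughly 58% for housekeeping and 96% for tissue specific. Even if we triple-count all the evidence, they become roughly 77% and 90%. The gap narrows but keeps its direction, and our actual redundancy is only partial. Reversal would need something more, such as tightly clustered housekeeping transcripts sitting within a much broader tissue specific distribution.

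So we should expect lower recall for housekeeping transcripts, as a rough guess 50 to 80%, against 90% or more for tissue specific ones. Strong Gene Ontology features would narrow the gap, provided their reference term lists are built within training folds as planned. We should report both recalls alongside accuracy, since beating 83% can still hide many missed housekeeping transcripts.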